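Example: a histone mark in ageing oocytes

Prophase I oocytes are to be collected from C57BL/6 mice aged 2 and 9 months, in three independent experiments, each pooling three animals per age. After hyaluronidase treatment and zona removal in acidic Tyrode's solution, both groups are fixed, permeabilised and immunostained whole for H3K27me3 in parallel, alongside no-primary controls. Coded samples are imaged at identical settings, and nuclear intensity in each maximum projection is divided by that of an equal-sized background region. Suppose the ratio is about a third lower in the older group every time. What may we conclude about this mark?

My first thought is whether older oocytes could simply stain less well. An oocyte has a radius of roughly 40 micrometres, and an antibody diffusing through fixed cytoplasm at roughly 1 to 10 square micrometres per second covers that in minutes to half an hour. Binding slows saturation, but incubations normally last hours or overnight. Supply is ample too: a 50 microlitre drop at 1 microgram per millilitre holds about 200 billion antibodies, against roughly 100 million H3 molecules in each oocyte's chromatin, only some of them marked. Both groups are similar in size, stripped of cumulus and zona, and permeabilised together, so I see little reason for access to fall by a third.

Next I wonder about the denominator. If the background region is cytoplasmic, age-related autofluorescence could lower the ratio, but the background would have to rise by about half to explain this result. That seems unlikely at nine months, and it would be evident in the raw values and no-primary controls.

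I also consider chromatin configuration, since a maximum projection responds to compaction as well as amount. Prophase oocytes can have dispersed chromatin or a condensed ring around the nucleolus. Even if these differed twofold in signal, a 20 percentage point shift in their proportions would move the mean by only roughly 10 to 15%. Both groups are adults whose fully grown oocytes should mostly have the condensed form, so I doubt this accounts for a third, and the existing images can be scored to check.

I would conclude that nuclear H3K27me3 staining is reproducibly lower at nine months, most likely reflecting a real age-associated decline in the mark. The third describes relative fluorescence rather than an exact loss of modified histones. It does not distinguish reduced methylation from reduced H3 content, identify the affected loci, or show that the decline impairs oocyte quality.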